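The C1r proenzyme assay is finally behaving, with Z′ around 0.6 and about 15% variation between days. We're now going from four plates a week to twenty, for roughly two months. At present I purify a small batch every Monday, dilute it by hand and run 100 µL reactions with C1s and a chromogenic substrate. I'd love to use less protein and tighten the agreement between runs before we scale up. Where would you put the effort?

I'd put most of the effort into making one pooled, frozen lot of C1r for the whole campaign. Weekly preps are the likeliest source of your variation, because the proenzyme autoactivates and each batch starts with a different trace of active enzyme. Your existing controls can check this: jumps between weeks implicate the prep, scatter within a week suggests dilution or temperature, and a steady drift from Monday suggests activation during storage.

First, snap-freeze some of your next prep, with and without 10% glycerol, and compare it with fresh material by progress curve and reducing gel. If it stays single-chain and behaves the same, purify enough for about 180 plates plus 30% spare. Work cold and fast, avoid concentrating it hard, and check each batch before pooling, since one activated batch can spoil the rest. Store single-day aliquots at −80 °C, and reserve single lots of C1s and substrate too.

Next, reduce the volume. Assuming you're in standard 96-well plates, half-area plates at 50 µL halve protein use with about the same path length and handling. Clear 384-well plates at 25 µL save more, but I'd only choose them if you have a reliable dispenser. Keep the concentrations unchanged initially, because lowering C1r can alter the activation kinetics as well as the signal. Settle the format before sizing the big prep.

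For daily running, make one working dilution just before use in low-binding tubes, avoid transfers below 5 µL, and start reactions with an electronic multichannel. Bring plates and buffer to assay temperature and stagger the starts to match the reader. Normalise each plate to its own full-activity and blank wells, and run a reference inhibitor curve daily if you have one.

Before scaling up, run the final format on three separate days, aiming for Z′ above 0.5 and variation under 10%. If C1r won't tolerate freezing, keep the weekly preps and qualify each against fixed gel and activity limits. If those gain activity in the fridge, try storing them with a reversible inhibitor such as 10 mM benzamidine. It may not hold C1r, so compare with untreated protein over a week. Residual inhibitor depresses rates, so remove it from each day's aliquot by size exclusion, assay at once and discard leftovers.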